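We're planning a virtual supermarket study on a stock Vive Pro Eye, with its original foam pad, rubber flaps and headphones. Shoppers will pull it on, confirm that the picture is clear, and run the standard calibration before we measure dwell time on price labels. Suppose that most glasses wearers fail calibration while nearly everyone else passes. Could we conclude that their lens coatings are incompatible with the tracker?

Best answer: Your groups would differ mechanically as well as optically, since one has an extra object wedged inside the apparatus. Anything inserted into a tight space can shift soft parts into a sensor's way. Asking what the user sees won't necessarily reveal this, because it tests only the light that reaches them from the display.

In your case the frames do the pushing and the flaps give way. You could end up blaming coatings, and turning away trackable shoppers, for something that happened as the headset went on.

Glasses tend to press the Vive Pro Eye's bottom flaps against its lenses, covering the infrared illuminators even when the picture looks fine. This is probably behind many failures, with fog behind others, though the proportions are unknown. Warm the headset beforehand and check that neither it nor the glasses mist up. Fold the flaps down while easing it over the frames, make sure they stay there, and calibrate with the glasses on. After a failure, take it off, inspect and retry. Only persistent failures give reason to suspect reflections, distortion or the frames themselves. Most wearers should pass, but validate their gaze, which will still tend to be less accurate and precise.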